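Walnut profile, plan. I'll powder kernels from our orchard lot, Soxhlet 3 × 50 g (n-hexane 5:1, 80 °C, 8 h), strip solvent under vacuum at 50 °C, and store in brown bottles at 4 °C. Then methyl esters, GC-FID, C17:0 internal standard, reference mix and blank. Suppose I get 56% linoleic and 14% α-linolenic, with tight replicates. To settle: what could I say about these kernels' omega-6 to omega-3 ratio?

I start with what hexane Soxhlet extraction was built for: dry, ground oilseeds whose fatty acids sit mostly in triacylglycerols and tolerate hours of warm solvent. Mature, dried walnut kernels fit well. They are roughly two-thirds oil, with little water, and nearly all that oil is triacylglycerol. Hexane leaves some membrane lipid behind, but that pool is at most a few percent of the fatty acids, too little to move the ratio much.

Stability gives me more pause, because walnut oil is highly unsaturated and α-linolenic acid oxidises roughly twice as fast as linoleic. A consistent loss would inflate the ratio while leaving the replicates tight. How much would it take? To turn a true 3.5 into 4.0, I would have to lose about an eighth of the linoleic and nearly a quarter of the α-linolenic, which means grossly rancid oil. Hexane boils near 69 °C, its vapour displaces much of the air, and the kernel's tocopherols are extracted with the oil. Eight hours of that, followed by vacuum stripping and cold, dark storage, should cost far less. The two C18 esters also have nearly equal FID responses, and the internal standard cancels in their ratio.

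So I would take the result at face value. Linoleic and α-linolenic acids account for essentially all of a walnut's omega-6 and omega-3, and 56 divided by 14 is 4. You could say that kernels from this lot have an omega-6 to omega-3 ratio of about 4:1, measured on their extracted oil, which is typical of walnuts.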